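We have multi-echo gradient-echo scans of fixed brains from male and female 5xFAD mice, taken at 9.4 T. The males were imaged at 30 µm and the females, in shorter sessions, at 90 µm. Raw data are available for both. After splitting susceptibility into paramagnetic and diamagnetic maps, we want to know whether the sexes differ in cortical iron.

Each voxel's signal arises from opposing sources and their surrounding fields. Pure averaging would preserve regional means, and cancellation would shrink both components. But DECOMPOSE-QSM fits its components to that signal, and 90 µm voxels dilute small diamagnetic plaques and undersample their fields. Probably for this reason, coarsening lowers diamagnetic magnitude yet raises paramagnetic susceptibility (PCS), mimicking iron.

Thus, observed PCS difference = tissue difference + resolution shift.

Crop the males' k-space to 90 µm at fixed field of view, rerun everything, and then compare sexes. Evidence is limited, so measure the shift yourself as PCS(90) − PCS(30) in each male.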